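When isolating or classifying temperature-sensitive yeast alleles, it is natural to compare 26°C with 37°C and treat the hottest plate as the strictest test. Yet a mutant can pass at both temperatures and fail in between. In budding yeast lacking chromosomal BOI1 and BOI2, the alleles boi1-1, boi1-2 and boi1-3 on centromeric plasmids support growth at 26°C, fail at 35°C, and support quite good growth again at 37°C. Testing only the endpoints would miss all three.

The substitutions W794R and F799S, found among these alleles, lie beside the predicted PI(4,5)P2 pocket of Boi1's PH domain, and either alone causes temperature sensitivity. Overexpressing Mss4, the kinase that makes this lipid, partly rescues all three alleles at 35°C. At that temperature it also helps W794R alone, but not F799S alone. The mutations may weaken lipid binding, with a heat-induced rise in PI(4,5)P2 compensating at 37°C. That explanation isn't established, and a stronger general stress response could also restore growth.

The reversal is known for these related, full-length alleles in the BY4741/2 background, and it depends on the construct. Full-length Boi1 carrying W794R supports growth at 37°C, whereas the isolated PH domain carrying it fails at both 35°C and 37°C. Don't use lipid binding to predict which proteins will reverse, or assume that other genes are exempt. Screening at 37°C does work for the paralog Boi2, whose alleles with the equivalent substitutions fail there, but mutants selected at 37°C cannot reveal what that selection missed. One restrictive temperature is enough once an allele's profile is known.

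To isolate conditional BOI1 alleles, use plasmid shuffling, which yields mutants where chromosomal integration yields none. Start there for similar targets, although direct integration works well for BEM1. Replica plating to 26°C and 35°C for two days works for full-length Boi1.

To check candidates and designed mutants, spot dilutions beside wild type at 26, 30, 35 and 37°C and score after two days, repeating whenever the construct changes. For a new library, the first thing to try is including both 35°C and 37°C in the primary screen and keeping colonies that grow at 26°C but fail on either warm plate. Retesting cannot recover colonies already discarded, and hits can be too rare for a small pilot to justify dropping a temperature.

Do not conclude that a strain growing at 26°C and 37°C lacks temperature sensitivity until you have tested it in between, including at 35°C.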